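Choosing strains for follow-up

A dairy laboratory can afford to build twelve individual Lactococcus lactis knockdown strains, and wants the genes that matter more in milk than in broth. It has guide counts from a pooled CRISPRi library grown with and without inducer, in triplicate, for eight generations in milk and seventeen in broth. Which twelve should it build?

Most people would divide each log2 fold change (LFC) by its generations and rank the differences. But depletion can level off, so equally harmful knockdowns look costlier in the shorter milk screen and crowd the shortlist.

Plot broth LFC against milk LFC first. A straight trend with slope 17/8 justifies division. Otherwise, correct the counts before ranking.

Working in counts per million, take each well-covered guide's mean uninduced abundance in its medium as b. For every induced sample, calculate doublings as n = m + log2((x + 0.5)/b), where x is induced abundance and m is culture generations. Align all six induced columns together with limma's cyclic LOESS to obtain n*. Rebuild induced counts as b × 2^(n* − m), restore the original read totals, and round.

Replot, then fit ~ condition * exposure in DESeq2. Code exposure as induced/uninduced if the corrected slope is near one, or as generations of induction if it remains near 17/8. Choose the twelve from the strongest significant milk-specific interactions. This correction is unbenchmarked and can erase real global differences, so measure each new strain's growth in both media.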